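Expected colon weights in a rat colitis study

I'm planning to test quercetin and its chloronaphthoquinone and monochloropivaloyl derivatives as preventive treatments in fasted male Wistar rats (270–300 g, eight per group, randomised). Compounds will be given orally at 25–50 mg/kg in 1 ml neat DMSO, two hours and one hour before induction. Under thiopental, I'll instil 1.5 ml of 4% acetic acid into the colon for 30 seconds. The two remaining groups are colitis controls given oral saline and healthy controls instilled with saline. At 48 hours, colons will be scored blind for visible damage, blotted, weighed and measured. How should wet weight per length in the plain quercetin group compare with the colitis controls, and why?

Acetic acid injures the mucosa, causing oedema, neutrophil infiltration and shortening of the colon, all of which raise wet weight per length. Quercetin's antioxidant and anti-inflammatory actions can limit this response.

However, DMSO is itself a radical scavenger and anti-inflammatory agent. A trace wouldn't matter, but two 1 ml doses total about 2.2 g, or roughly 7–8 g/kg. It is rapidly absorbed and will be circulating at pharmacologically active levels when the acid is instilled. The colitis controls receive only saline, so they don't share that exposure.

I would therefore expect lower weight per length in the quercetin group than in the colitis controls, probably still above healthy values, but DMSO could account for some or even most of the reduction. Neat DMSO can also irritate the gut and shift fluid, so its contribution can't be estimated and subtracted.

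Add a colitis group given identical DMSO doses, or suspend the compounds in methylcellulose and give that to the controls too. Only a reduction against matched vehicle can be credited to quercetin.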